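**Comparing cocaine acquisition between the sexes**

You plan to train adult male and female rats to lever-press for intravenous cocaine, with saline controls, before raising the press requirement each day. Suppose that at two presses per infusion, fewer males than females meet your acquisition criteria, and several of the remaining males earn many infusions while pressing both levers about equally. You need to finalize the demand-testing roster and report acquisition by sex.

**Possible cause.** These rats may discriminate later. That happens in adolescent rats taking nicotine, where counting such animals narrows a strain gap, but it is not established for cocaine or adults. Removing them now would prevent you from finding out.

**Action.**

1. Record early passes from the latest three consecutive sessions: an average active-to-inactive ratio of at least 2:1, with mean infusions over the upper 95% confidence limit of the corresponding saline mean.
2. Before escalating, settle the scoring window and a substantial-intake threshold. Use that saline limit as a starting value, adjusted for your setup.
3. Roster the passers and all rats of either sex that clear the threshold but miss the ratio.
4. Classify those attaining 2:1 during escalation as late acquirers, and retain their demand data.

**Check.** Compute the sex difference in percentage acquiring twice, first failing and then passing the late acquirers. No change means the rule does not influence that difference.

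**Reporting.** A second chance for failures can only increase passes, so the larger count need not be more accurate. Put both counts and every rat's cocaine intake in the report.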